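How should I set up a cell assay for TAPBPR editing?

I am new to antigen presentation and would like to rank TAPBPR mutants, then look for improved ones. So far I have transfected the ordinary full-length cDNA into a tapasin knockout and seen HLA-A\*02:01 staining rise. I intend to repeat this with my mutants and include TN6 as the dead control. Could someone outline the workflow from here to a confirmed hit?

**Accepted answer:** Expect your dead control to look alive. TN6 fails to bind mature MHC-I, but full-length TAPBPR resides chiefly in the ER and Golgi, where the mutant can probably still chaperone newly made chains. It therefore restores staining well, and your own editing-defective mutants might too. The first two steps below matter most.

1. For editing, use the TAPBPR luminal domain fused to the HLA-G transmembrane segment. This protein gets to the surface, and TN6 abolishes its rescue. Your existing construct suits intracellular chaperoning, judged against empty vector and, ideally, a mutant with a disrupted core.

2. Transfect five samples: vector, both wild types and both TN6 versions. Within each format, convert fluorescence to relative rescue = (mutant − vector)/(wild type − vector). Look for substantial rescue by native TN6 and almost none by fused TN6. If the latter still works, stop short of any editing claim.

3. Stain intact and permeabilized cells for surface and total TAPBPR. Lack of rescue alone does not show that a protein is inactive, since heavy intracellular expression may sequester MHC-I.

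4. Build an interface library in the fusion and collect the brightest MHC-I cells. Residues near the MHC-I α2 helix are a good starting point. Sort a native-format library for comparison, then pick substitutions at tolerant sites that enrich preferentially in the fusion.

5. Test these, singly and combined, as purified ectodomains. Load MHC-I with a moderately stable placeholder peptide that shows little spontaneous exchange, add fluorescent peptide, and record polarization at several TAPBPR concentrations. Fit each trace to a single exponential. A better editor gives a steeper slope of apparent rate versus concentration.

6. Revalidate whenever you change allotype. HLA-A\*01:01, for instance, is not rescued even by the wild-type fusion.

The TN6 pattern rests on HLA-A\*02:01 in one overexpressing line, and may differ at endogenous levels. Its mechanism is unproven. You can still use TN6 as a negative for binding folded MHC-I in vitro.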